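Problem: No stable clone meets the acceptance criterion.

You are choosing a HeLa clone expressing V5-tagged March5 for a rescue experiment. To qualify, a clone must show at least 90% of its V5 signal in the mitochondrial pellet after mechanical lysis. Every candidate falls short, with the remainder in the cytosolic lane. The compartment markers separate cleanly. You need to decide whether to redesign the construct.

Action: Keep the clones and drop the cutoff. Correctly targeted March5 can leave mitochondria in quantity during fractionation, even while markers stay, possibly through continued p97/VCP activity. Lyse matched samples quickly on ice, adding 10 µM of the p97 inhibitor NMS-873 to one buffer and vehicle to the other. Remove nuclei and spin at 3,000 × g, then 100,000 × g. Compare the final supernatant's share of total recovered V5. A reduction with inhibitor suggests a handling artifact. Protection by the drug alone has not been established, so judge targeting by imaging before rebuilding anything.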